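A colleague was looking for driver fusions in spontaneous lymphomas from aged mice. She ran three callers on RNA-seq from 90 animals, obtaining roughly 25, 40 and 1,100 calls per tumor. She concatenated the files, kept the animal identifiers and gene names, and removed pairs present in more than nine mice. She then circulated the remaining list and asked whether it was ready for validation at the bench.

The list needs rebuilding, because those counts mostly reflect the third caller. Its mistakes in unrelated mice could have eliminated a fusion that all three programs correctly found in one. She should restore the caller labels and count a mouse only when at least two programs support the pair in the same tumor. The nine-mouse limit comes afterward, and should comfortably exceed any expected driver's count. For pairs common in just one program, she should judge by the other two. This repair is largely untested, so she should verify that it retains independently confirmed fusions.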